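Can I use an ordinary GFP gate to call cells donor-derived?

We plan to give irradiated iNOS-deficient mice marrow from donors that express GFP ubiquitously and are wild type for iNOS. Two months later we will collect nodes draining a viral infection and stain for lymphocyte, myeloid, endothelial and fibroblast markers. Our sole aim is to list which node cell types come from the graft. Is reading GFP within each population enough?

Best answer: Set the GFP gate for each population using nonfluorescent cells as the negative reference and cells from the donor strain as the positive. That confirms that the reporter is visible in every cell type you want to classify. Exclude dead cells and doublets as you normally would.

These chimeras do cause trouble when the question is T cell expansion. Irradiated iNOS-deficient hosts with wild-type marrow fail to trap lymphocytes, leaving far fewer specific CD8 cells in day 4 draining nodes than control chimeras have, whereas intact knockouts carry around twice the wild-type number. Anyone interpreting such counts needs to measure swelling against uninfected mice of each chimera type and see whether the effect points the same way as in intact knockouts.

You are only asking where cells came from. A graft-derived cell carries its label however much or little the node swells, so those extra comparisons would not alter your assignments. Go ahead and score GFP-positive populations as donor-derived and the negative ones as host-derived.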